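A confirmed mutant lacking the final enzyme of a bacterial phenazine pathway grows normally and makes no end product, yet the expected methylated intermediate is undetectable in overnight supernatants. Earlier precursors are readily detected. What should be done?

Assuming this is a Pseudomonas aeruginosa phzS mutant, its overnight supernatant can be a poor source of the expected intermediate, 5-methylphenazine-1-carboxylic acid (5-Me-PCA). Results vary between labs, so check your strain and any replacement by LC-MS.

If you need the compound, switch to E. coli K-12 constitutively expressing phzA-G, phzM and phzS frameshifted at nucleotide 998. Keep that allele, since production may need partly intact PhzS. Grow overnight in LB at 30 °C, under plasmid selection to maintain yield, then spin and filter. The filtrate also contains red derivatives, so attribute effects to the mixture. For antibacterial assays, add 5 mM dithiothreitol just before use to increase activity, including in empty-vector controls.

If you need to explain the absence, the cause is unsettled, with three possibilities:

- It forms and is then converted. These mutants often turn red as aeruginosin-type derivatives accumulate, so red color is a useful clue. Sample every one to two hours from late exponential into early stationary phase, keep samples cold and dark, and analyze immediately.

- Little is being made. Purified PhzM has little activity without PhzS, so deleting the partner may reduce methylation. A catalytically inactive PhzS that still folds would help test this. Check that phzM is intact and expressed, too.

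- The method misses it. This charged compound extracts poorly into chloroform or ethyl acetate and may elute early on C18. Inject filtered supernatant directly, using a highly aqueous starting gradient or HILIC. Also extract the pellet with cold aqueous methanol, in case it stays with the cells.

The quickest way to separate these is one time course comparing the wild type, the mutant and a phzM mutant, ideally with a phzM phzS double mutant as well. Use positive-mode LC-MS with UV-visible detection, looking for 5-Me-PCA near m/z 239.08 and aeruginosin A near 254.09. The intermediate is already a cation in acidic eluent, so check that the software hasn't added an extra proton.

A transient peak followed by red products that depend on phzM indicates instability. If PCA accumulates with no methylated products in either fraction, suspect poor methylation. If you can obtain a standard, spike it into spent medium and measure it immediately and after incubation, which separates poor recovery from decay.

Should the intermediate remain elusive, phzM-dependent derivatives, together with restored pyocyanin on complementation with phzS, are good indirect evidence. Report it as not detected under these conditions, since it may still be produced.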